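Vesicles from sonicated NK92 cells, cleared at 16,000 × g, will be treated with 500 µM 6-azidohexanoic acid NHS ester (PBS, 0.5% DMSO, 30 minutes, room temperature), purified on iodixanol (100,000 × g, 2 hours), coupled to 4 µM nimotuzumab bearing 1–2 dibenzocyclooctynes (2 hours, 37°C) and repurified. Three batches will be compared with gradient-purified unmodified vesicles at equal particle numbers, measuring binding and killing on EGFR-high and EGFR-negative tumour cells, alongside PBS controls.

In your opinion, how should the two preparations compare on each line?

Sonicated NK92 membranes reseal into vesicles that carry NK surface proteins and can enclose perforin and granzymes. The NHS ester places azides on accessible amines, and the antibody then clicks onto them. Nimotuzumab has moderate affinity and relies on multivalent attachment, which favours cells with dense EGFR.

Acylation could in principle impair the vesicles' own binding and killing proteins. However, 500 µM ester for 30 minutes near neutral pH should modify only a minority of lysines, making substantial inactivation unlikely. One or two cyclooctynes per antibody should preserve recognition with little crosslinking, and repurification removes free antibody that could compete for EGFR.

At equal particle numbers, the conjugated vesicles should therefore bind EGFR-high cells more strongly and kill more of them, most clearly at doses below saturation. On EGFR-negative cells, the antibody has no target, so both preparations should show similar baseline binding and killing, exceeding PBS to the extent that the line is susceptible to NK effectors.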